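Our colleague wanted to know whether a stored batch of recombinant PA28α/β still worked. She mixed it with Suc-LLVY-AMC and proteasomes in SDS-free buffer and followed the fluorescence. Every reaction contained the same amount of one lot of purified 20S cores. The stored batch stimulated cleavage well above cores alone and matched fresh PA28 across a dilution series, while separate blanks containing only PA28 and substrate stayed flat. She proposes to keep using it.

Cleavage of this peptide reflects all the active proteasomes in a sample, so it reveals a component only when the total depends on that component. In macrophage gradients, the total can change very little after PA28 loss, possibly because 19S-capped particles supply most of it. Cells also substitute β5 for missing LMP7, with lower, similar or higher activity depending on the report. Those mixed findings remain unexplained, so anyone tracking loss in cells should blot for both proteins and test knockouts in their own preparation.

Her reactions, however, all use a single lot of purified 20S. There is no cellular mixture of capped particles to sustain the signal, and the catalytic subunits are identical from well to well. The increase over cores alone therefore measures activation by the added PA28. Her blanks exclude cleavage by the activator stock itself, and the dilution series guards against saturation hiding a weak batch.

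Her reading is sound, and it needs no extra blots or knockout cells. She can record the fold stimulation and carry on using the batch.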